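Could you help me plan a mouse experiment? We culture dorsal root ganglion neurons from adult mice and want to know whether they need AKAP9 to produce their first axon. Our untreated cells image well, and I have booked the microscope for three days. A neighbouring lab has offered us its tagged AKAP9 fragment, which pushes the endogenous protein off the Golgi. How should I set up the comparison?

Accept the fragment for short assays, but make the movies with fluorescently marked CRISPR knockout. In adult rat neurons, the fragment serves at about 24–36 hours yet compromises survival over longer recordings. A dying cell would look like a blocked one, and survivors might simply express little fragment.

Nucleofect before plating with membrane GFP and BFP-marked Cas9 carrying a guide against mouse AKAP9. Run a non-targeting control and preferably a second guide. In rat cells, knockout lowers the protein by 48 hours and blocks initiation through 64 hours. That timing rests on limited evidence and may differ in mice, so stain parallel dishes for AKAP9 and GM130 at 48 hours, and pilot survival with both tools.

Begin filming before your controls normally sprout, taking frames every 10–20 minutes. For each animal, score blind and divide initiating neurons by viable, initially axonless neurons. List deaths separately and confirm that survival matches controls. Because knockout affects the whole cell, use brief fragment experiments to support any claim about the Golgi.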